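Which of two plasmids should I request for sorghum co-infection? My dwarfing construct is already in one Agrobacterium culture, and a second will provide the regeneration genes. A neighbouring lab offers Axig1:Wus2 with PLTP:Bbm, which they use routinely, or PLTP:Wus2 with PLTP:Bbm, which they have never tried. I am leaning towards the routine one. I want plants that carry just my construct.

Best answer: Ask for PLTP:Wus2 with PLTP:Bbm. With two cultures, the cells you hope to regenerate get your dwarfing construct alone and must borrow WUS protein from surrounding cells. That calls for a strong promoter on Wus2 itself. Axig1 is weak. It works when Wus2 shares the trait's T-DNA, but in your arrangement it can leave you without a single transgenic plant, despite good DNA delivery. The promoter is the probable explanation rather than a settled one, so you could try both on a split batch and count morphogene-free events.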